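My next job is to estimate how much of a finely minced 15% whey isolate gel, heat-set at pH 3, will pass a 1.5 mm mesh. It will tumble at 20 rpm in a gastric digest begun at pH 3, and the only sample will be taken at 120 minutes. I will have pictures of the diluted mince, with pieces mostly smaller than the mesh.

I know that pictures overpredict passage for this gel between 30 and 90 minutes, when about a fifth of its nitrogen stays on the sieve. A sample in that window would call for measured filtrate nitrogen, reported with the digestion method.

My only sample comes at two hours, though, and by then the mismatch has disappeared under exactly these conditions. Whatever causes the earlier retention does not affect my answer. I will size the pieces from the pictures as usual and predict essentially full passage, stating that this applies at 120 minutes.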